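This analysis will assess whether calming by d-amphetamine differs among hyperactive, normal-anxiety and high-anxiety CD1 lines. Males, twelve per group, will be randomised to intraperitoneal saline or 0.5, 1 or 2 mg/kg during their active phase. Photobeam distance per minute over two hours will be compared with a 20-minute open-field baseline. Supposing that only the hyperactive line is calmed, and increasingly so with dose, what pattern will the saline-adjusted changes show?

Photobeam distance works as a measure of activity provided that animals express arousal by travelling. Amphetamine can break that link by causing stationary sniffing or gnawing, which would look like calming. In mice, however, focused stereotypy generally needs roughly 5 to 10 mg/kg or more. Your hyperactive line would have to be several times more sensitive for it to explain a decline across 0.5 to 2 mg/kg. That is unlikely, and a look at top-dose video would check it. Catalepsy is characteristic of dopamine blockade and is not expected here.

The short baseline also captures novelty-driven exploration, so activity will tend to fall afterwards even without drug, perhaps by different amounts in each line. Subtracting each line's own saline change accounts for this. Habituation would hide calming only if saline animals became nearly motionless, which is unlikely for hyperactive mice in their active phase.

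Expect negative saline-adjusted changes in the hyperactive line, smallest at 0.5 mg/kg and largest at 2 mg/kg, probably clearest in the first hour. The normal-anxiety and high-anxiety lines should be near zero or positive, with stimulation most likely at 2 mg/kg. The difference will appear as a line-by-dose interaction.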